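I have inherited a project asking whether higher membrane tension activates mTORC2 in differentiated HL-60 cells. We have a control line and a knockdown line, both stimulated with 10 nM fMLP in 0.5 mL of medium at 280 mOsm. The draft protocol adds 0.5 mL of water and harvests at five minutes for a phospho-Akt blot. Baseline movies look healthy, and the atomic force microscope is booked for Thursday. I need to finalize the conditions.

Everything rests on whether that water actually tightens the membrane. Expected swelling is a poor guide, because stimulated HL-60 cells can ride out 140 mOsm with their force and polarity apparently intact. A blank blot might just mean that I never raised tension. At 70 mOsm, I would expect polarity to fail and tension to roughly double.

Nobody has pinned down the threshold between those values. Support for the flat response is thin, and other groups' findings vary, so I must establish the dose in our cells.

First, I will set up a series using water volume = V(C₀/C − 1), with starting volume V, starting osmolarity C₀ and target C. Adding 0.5, 0.9 and 1.5 mL gives 140, 100 and 70 mOsm. The water will contain 10 nM fMLP.

Next, I will watch the cells. If leading edges persist, the dose is probably too gentle.

On Thursday I will measure individual cells before dilution and again about five minutes afterward. I will touch each with a concanavalin A-coated cantilever at 100 pN for 5–10 seconds, withdraw 10 µm and hold. The step when the tether breaks gives the force F. Traces with several steps represent several tethers and get discarded, as do tethers surviving beyond 15 seconds, which acquire actin.

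Then I will compute apparent tension from T = F²/(8π²B), taking bending rigidity B as a constant 2.7 × 10⁻¹⁹ J. The gentlest dilution giving a repeatable within-cell increase goes into the protocol. I will compare the lines at baseline too, since they could converge at 70 mOsm.

Finally, I will look for WAVE2 leaving the membrane and blot for Akt S473 phosphorylation. To separate tension from other effects of dilution, I will repeat the blot after a 40% radial stretch, against cells seeded on pre-stretched substrate.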